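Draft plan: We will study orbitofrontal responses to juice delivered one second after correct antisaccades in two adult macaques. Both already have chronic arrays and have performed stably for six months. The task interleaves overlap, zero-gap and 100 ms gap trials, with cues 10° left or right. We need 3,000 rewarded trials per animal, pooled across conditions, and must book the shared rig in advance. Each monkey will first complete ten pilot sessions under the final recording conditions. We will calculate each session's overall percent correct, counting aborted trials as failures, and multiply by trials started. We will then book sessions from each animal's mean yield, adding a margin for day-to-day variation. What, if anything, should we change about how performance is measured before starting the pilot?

The quantity you need for booking is rewarded trials per session. Each started trial ends as an abort, a completed error or a correct antisaccade. Because aborts stay in your denominator, the fraction correct multiplied by trials started returns exactly the number correct. Dropping aborts from the percentage would have inflated the yield, but you have avoided that.

Those trials are spread across three timing conditions and two directions. Gap trials may well produce more reflexive errors, and either monkey may favour one side, so the successes need not be evenly distributed. That would matter if you needed a quota in each condition. Your target is pooled, however, and the pilot uses the final mixture, so the overall figure already weights those differences properly.

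After a correct response comes the one-second wait for juice. If breaking fixation then cancels the reward, that trial is an abort and is already counted as a failure. If no hold is required, the correct trial simply becomes a rewarded one. An anticipatory saccade that happens to be accepted also delivers juice, so it still counts toward your stated target.

Finally, session totals become a forecast. Satiety and fatigue are captured by running full sessions under recording conditions. Six months of stable performance makes a large learning trend unlikely, and the arrays are already implanted, so no surgery separates pilot from experiment. Ten sessions per animal should give a serviceable mean and a rough measure of the daily spread for your margin.

I would keep the performance measure as it is and start the pilot. For each monkey, divide 3,000 by its mean yield, round up and add the margin you planned. I am confident this measures the right thing for booking the rig, with ordinary variation in motivation being the main remaining uncertainty.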